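A fit will bend whatever it can adjust to accommodate whatever has been wrongly fixed.

Biologists estimate cell growth from family trees of cells. Freezing a roughly clustered tree and refitting only its dates can greatly inflate the rate. The untested explanation is that misplaced cells cannot move, so the model crowds divisions near the start.

Animal trackers divide movement into sustained behaviours. If they impose bell-shaped noise, one wild frame looks like overwhelming evidence of a change, and long bouts shatter into short ones. In both cases, an assumption's error emerges as a finding.

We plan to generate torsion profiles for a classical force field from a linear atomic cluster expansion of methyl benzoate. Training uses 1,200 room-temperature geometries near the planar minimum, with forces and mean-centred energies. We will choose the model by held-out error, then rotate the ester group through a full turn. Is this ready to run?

Our counterpart of the frozen tree or noise shape is the one-body energy, and the interaction terms must accommodate it. They vanish when atoms separate, so centring makes free atoms as stable as the ester. No deep binding well gets built, which probably explains why an unsampled barrier can come out as a drop. The force field would inherit that false minimum.

The plan needs changing, because the reference shapes even nonreactive torsions. Unlike the tree, the baseline should stay fixed, at a physical value, since held-out errors slightly favour the wrong one.

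1. Calculate isolated C, H and O in their ground spin states, with the training settings.
2. Subtract those energies, atom for atom, from each total. Expect several negative eV per atom.
3. Fit these binding energies together with forces, without centring or a free intercept.
4. Tune regularisation using validation errors and reference scans beyond the training range, then check a fresh torsion scan before exporting profiles.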